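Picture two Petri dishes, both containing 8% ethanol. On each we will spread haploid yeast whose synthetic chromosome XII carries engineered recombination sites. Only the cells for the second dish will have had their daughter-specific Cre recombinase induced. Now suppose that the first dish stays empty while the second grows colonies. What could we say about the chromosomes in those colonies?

We could say very little until we genotyped them. In this very system, only about a quarter show changes by PCR, and sequencing the others usually reveals no rearrangement. Count them all and you exaggerate your yield.

To improve your odds, demand two things at once: growth on ethanol and a heritable sign that Cre acted, such as a nutritional marker flipped on by inversion. Then genotype what you keep. And before you tell anyone that a rearrangement causes tolerance, follow it through backcrosses and build it afresh in the parent.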